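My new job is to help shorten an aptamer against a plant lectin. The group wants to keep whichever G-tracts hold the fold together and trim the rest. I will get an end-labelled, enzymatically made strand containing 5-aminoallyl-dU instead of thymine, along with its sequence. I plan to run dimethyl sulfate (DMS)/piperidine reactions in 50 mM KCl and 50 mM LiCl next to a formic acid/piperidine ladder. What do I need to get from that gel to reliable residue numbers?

My habit would be to count purines up the ladder and call anything that also appears with DMS a guanine. That fails with this material. Enzymatically made aptamer DNA is cleaved at aminoallyl-dU in both reactions, so I should expect guanine-like bands where thymine would leave blanks. Each one I mistook for a purine would shift all my later numbers, with the lanes still agreeing, and I could recommend trimming a tract we need.

Why should the analogue be cut? The mechanism is unknown, including whether hot piperidine would do it alone. My assignments don't depend on the answer, because they need only the locations of the modified residues, and I have those.

So my first and most important task is to highlight every aminoallyl-dU on the sequence. Then I will make the ladder from this same strand. For probing, I will add 2 μl of 10% DMS to 20 μl of sample, leave it for 2 minutes at room temperature, quench, precipitate, and heat in 1 M piperidine at 90 °C for 30 minutes.

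To check my strand, I can also put it and a thymine version through DMS/piperidine in lithium and load them side by side. I would look for additional bands at substituted positions, going by pattern because the modification can alter how far fragments run. That lane would serve only to identify bands.

With the sequence beside me, I will match ladder bands to A, G and aminoallyl-dU, then DMS bands to G and aminoallyl-dU. I can't count on every modified site showing, so I will leave room for each without bending the numbering to fill it. Those bands get a separate colour.

Finally, I will compare potassium with lithium at guanines only, and give the group the protected tracts as the ones to retain.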